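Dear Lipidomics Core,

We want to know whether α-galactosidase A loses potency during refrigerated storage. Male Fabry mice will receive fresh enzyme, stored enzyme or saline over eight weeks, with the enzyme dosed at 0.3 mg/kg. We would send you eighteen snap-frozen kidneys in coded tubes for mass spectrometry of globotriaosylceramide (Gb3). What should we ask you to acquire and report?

Dear colleagues,

The main decision is which of many signals to add together. Whenever a summary includes portions that cannot differ between groups, a real difference elsewhere shrinks. Bacterial knockdown screens meet this when two strains are equally crippled at most knockdown strengths: averaging across the range buries a gap that exists only at the weakest.

Fabry mouse kidney has a floor of its own. Infused enzyme lowers non-hydroxylated Gb3, but species carrying one or two extra hydroxyls stay near saline levels. Expect roughly half the total to remain even with good enzyme. Your stored-to-fresh ratio would be pulled toward one, and you could approve a shelf life that the material doesn't merit.

Please request all three hydroxylation classes, covering C16 to C26 chains and their unsaturated forms. We will fix the species list on pooled saline and treated extracts, then return class sums for each mouse, normalised to internal standard and protein. Judge storage by the ratio of geometric means for non-hydroxylated Gb3, with its confidence interval, which should reveal a loss more readily. List each hydroxylated class beside it as a percentage of saline.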